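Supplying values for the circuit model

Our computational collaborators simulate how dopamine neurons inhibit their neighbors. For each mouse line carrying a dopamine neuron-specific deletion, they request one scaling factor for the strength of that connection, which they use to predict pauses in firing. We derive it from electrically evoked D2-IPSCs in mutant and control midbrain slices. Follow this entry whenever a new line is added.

1. Do not send the raw amplitude ratio. It includes current from norepinephrine axons, which can account for roughly half of a weak mutant response while adding proportionally little to controls. The model would overstate the surviving connection.
2. Block glutamate and GABA receptors, stimulate once a minute, and average three stable peaks, so that each cell has its own reference.
3. Perfuse both genotypes with 1 µM UK14,304 for about eight minutes and remeasure. This is the essential step, because activating α2 autoreceptors curbs release from the unwanted axons.
4. Replace it with 1 µM idazoxan for about eight minutes. A rebound shows that the recording was not simply fading.
5. Compare the picoamperes lost. An input untouched by the deletion should be similar in both genotypes.
6. Divide the mutant mean in UK14,304 by the control mean in UK14,304, averaging and bootstrapping by mouse because cells from one animal are not independent.
7. Send this factor with its interval, labeled as relative D2 current, since it does not directly measure release.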